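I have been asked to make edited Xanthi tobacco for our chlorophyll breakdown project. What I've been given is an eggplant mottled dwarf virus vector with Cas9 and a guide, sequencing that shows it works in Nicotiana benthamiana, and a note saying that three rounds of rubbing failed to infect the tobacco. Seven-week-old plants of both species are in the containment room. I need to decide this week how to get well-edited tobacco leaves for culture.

I'll graft, with tobacco on the bottom. My instinct is to put it on top, where growth should pull virus in, but rootstocks give roughly threefold more editing, probably because infection is more extensive. The evidence is modest, so I'll check by sequencing.

I'll keep the tobacco's leaves and buds, insert a healthy N. benthamiana scion, heal it for seven days, and then inoculate the scion. I'll culture the best-edited symptomatic rootstock leaves. Since infected cells seem to regenerate badly, I'll budget for an edited-plant fraction of half the leaf frequency.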